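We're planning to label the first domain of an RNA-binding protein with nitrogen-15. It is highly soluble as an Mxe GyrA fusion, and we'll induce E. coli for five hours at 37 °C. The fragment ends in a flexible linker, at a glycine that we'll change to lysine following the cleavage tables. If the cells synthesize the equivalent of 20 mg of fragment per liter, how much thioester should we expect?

Inclusion bodies are the usual fear at 37 °C, but your fusion's solubility makes them unlikely. I'm more interested in the substitution, which improves one stage of a process whose yields multiply. Making a linkage more reactive helps when you come to cut it, but can cost you material at every earlier stage.

Your intein is active as soon as it folds. With Lys, Arg or Gln before it, 40–50% of the fusion often hydrolyzes before harvest, leaving fragment that cannot ligate. Your 20 mg could therefore be 10–12 mg even with perfect thiolysis, and the isotope in the remainder would be wasted.

Keep the glycine. Although the tables discourage it, it can hold that loss below about 10% and still give good recovery, which would put your ceiling near 18 mg or a little above. Not every lab finds this, so first grow an unlabeled culture, inducing at the same temperature and for the same time as you plan for the labeled one. Estimate the loss from the mass-corrected fusion and free intein bands on a thiol-free gel. Load the chitin without thiols, then give it at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. Base your forecast on what elutes.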